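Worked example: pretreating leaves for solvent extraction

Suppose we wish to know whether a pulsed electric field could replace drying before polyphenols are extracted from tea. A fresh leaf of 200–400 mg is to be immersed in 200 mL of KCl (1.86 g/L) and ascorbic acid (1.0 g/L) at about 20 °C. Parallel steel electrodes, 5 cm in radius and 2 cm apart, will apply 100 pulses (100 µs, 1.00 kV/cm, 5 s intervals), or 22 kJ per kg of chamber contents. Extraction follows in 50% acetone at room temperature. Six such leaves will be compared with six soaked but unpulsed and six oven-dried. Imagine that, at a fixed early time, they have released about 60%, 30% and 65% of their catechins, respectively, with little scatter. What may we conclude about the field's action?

My first thought is heat, since the salt solution carries substantial current. But 22 kJ/kg divided by 4.2 kJ/kg per degree gives only about 5 °C, even without cooling over the eight minutes. The thin leaf will stay close to the bath's 25 °C or so, whereas thermal membrane damage needs roughly 50 °C. By comparison, 1 kV/cm across a cell of roughly 10 µm radius induces around a volt, enough for electroporation.

Could catechins disappear before extraction? Some might leak into the bath or oxidise once cell compartments open. However, eight minutes is short for escape through a largely intact cuticle, and the roughly 1 mmol of ascorbate far exceeds the leaf's few tens of micromoles of catechins. Such losses would also tend to reduce recovery, so they are a poor explanation for a doubling. The unpulsed leaves account for soaking itself.

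I conclude that the field doubles early catechin release by an essentially non-thermal action, most likely electroporation of the cell membranes. At 60% against 65%, it performs nearly as well as oven drying and is a credible replacement for speeding extraction, although this single time point doesn't establish the final yield.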